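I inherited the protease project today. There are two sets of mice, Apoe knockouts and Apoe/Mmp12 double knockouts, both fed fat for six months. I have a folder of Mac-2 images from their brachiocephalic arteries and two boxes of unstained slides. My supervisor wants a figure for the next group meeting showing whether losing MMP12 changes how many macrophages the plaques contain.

I could threshold the folder this afternoon, but what would I be counting? Mac-2 is galectin-3, and only some plaque macrophages have it. After six months of fat feeding, I should expect it to miss many, perhaps most. Worse, MMP12 cleaves galectin-3, so deleting the enzyme can raise the share that stains, as statins and cholesterol withdrawal can. The double knockouts might have fewer macrophages and still look the same or brighter. Scoring blind would leave that error intact.

So the figure has to rest on CD68, which means opening the slide boxes. I'll pick three to five sections from each mouse and co-stain CD68 and galectin-3, with Hoechst for nuclei. I'll count from one edge of each plaque to the other, so that my choice of fields cannot favour either population.

Panel A will be total CD68 content by genotype. Panel B will be each mouse's f, its double-positive cells divided by all its CD68-positive cells. That tells me about the kind of macrophage present, so it deserves its own axis.

Then I can see whether the old images agree. Their double-to-single knockout Mac-2 ratio, times f(single)/f(double), ought to land near my CD68 ratio. I'm mixing areas with counts there, so it is just a sanity check. Nor can I save time by looking up f, as the available estimates come from small groups and my antibody and threshold may behave differently.

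I also need to see how much CD68 overlaps with smooth muscle actin, because smooth muscle cells can turn CD68 on. Even actin-negative cells could have started as muscle, and only lineage tracing would tell me. Someone will ask about stability, which I won't answer before measuring collagen, smooth muscle and necrotic core.

If the staining isn't ready for the meeting, I'll label the graph "Mac-2-positive area" and say that the total is still unknown.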